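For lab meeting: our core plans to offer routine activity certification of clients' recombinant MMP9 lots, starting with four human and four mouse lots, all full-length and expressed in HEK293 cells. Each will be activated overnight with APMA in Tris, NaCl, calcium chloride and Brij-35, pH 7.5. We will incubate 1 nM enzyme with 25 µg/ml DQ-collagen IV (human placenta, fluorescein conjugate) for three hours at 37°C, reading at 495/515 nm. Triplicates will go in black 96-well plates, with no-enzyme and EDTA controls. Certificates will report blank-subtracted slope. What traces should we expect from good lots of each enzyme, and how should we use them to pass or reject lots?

Cleavage relieves fluorescein quenching, so an enzyme that digests this substrate should give a rising trace that eventually bends, while EDTA wells stay near the no-enzyme blank. Your buffer and wavelengths are appropriate, and APMA is a standard activator. Those controls establish metal-dependent cleavage, but cannot tell you what slope a good lot should produce.

The substrate is the main uncertainty. MMP9 digests gelatin efficiently, but despite its old name of type IV collagenase, it is much less effective on intact collagen IV. Signal from extracted, heavily labelled placental collagen may depend considerably on how much is denatured, which can vary between batches. At 1 nM enzyme, good human lots may give only a modest rise. I would not assume that mouse MMP9 matches that rate on human collagen, and I cannot give you a dependable ratio. A shallow or nearly flat mouse trace could reflect substrate preference in a perfectly good enzyme.

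Activation adds to the ambiguity, since the two orthologues need not activate or autodegrade at the same rate overnight. TIMP-1 carried over from HEK293 cells could also lower activity, although that is a real property of the lot which a certificate should reflect. Comparing four lots within each species might reveal an outlier, but could not distinguish four bad lots from an unsuitable assay. Raw slopes also depend on reader gain.

As planned, the assay carries a substantial risk of rejecting good lots, particularly if both species share a cutoff. I would base certification on DQ-gelatin, where active lots of both should give a clear rise, and run a known-active reference of the same species, activated alongside them, on every plate. Report the initial linear, blank-subtracted slope as a percentage of that reference, with pass limits set from its repeatability. If the reference fails, void the run, and do not reject any lot on a weak collagen IV trace alone.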